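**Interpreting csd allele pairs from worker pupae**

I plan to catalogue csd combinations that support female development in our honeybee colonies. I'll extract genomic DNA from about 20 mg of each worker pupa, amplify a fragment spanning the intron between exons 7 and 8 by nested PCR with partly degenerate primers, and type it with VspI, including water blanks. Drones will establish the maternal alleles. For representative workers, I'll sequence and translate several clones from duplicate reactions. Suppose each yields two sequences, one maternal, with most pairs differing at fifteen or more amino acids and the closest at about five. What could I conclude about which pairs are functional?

The inference rests on the animal's sex. Bees with two functionally identical csd alleles develop as diploid males, which workers normally remove as young larvae. A confirmed worker pupa therefore carries a pair that has supported female development, however similar its sequences look.

One concern is that the sequences might not be the true alleles. Nested PCR and cloning can introduce substitutions and chimeras, and degenerate primers can miss an allele. However, recovering exactly two sequences, one matching the maternal drones, argues strongly against dropout or contamination. Agreement among clones from independent reactions also makes polymerase errors unlikely to explain even five differences. VspI patterns can conceal distinct alleles, so the catalogue should rest on sequenced pairs.

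A second concern is that the fragment covers only part of the protein. It samples a highly variable region important for specificity, but the closest pair may also differ elsewhere. This does not affect whether that pair works, although it prevents attributing its function to those five residues.

Finally, sampling workers reveals only successes. A marginal pair could produce some females and some diploid males that disappear before pupation. This is unlikely for pairs differing at fifteen or more residues, and is worth checking mainly for the closest pair.

All the recovered pairs can therefore be catalogued as supporting female development, including the one differing at about five amino acids. That figure is the smallest difference observed within this fragment, with insertions and deletions best reported separately. It does not establish a minimum, show that any five differences suffice, or make unobserved pairs nonfunctional. Claiming that the closest pair always yields females would require a further check, such as a single-drone cross showing roughly equal representation of the two maternal alleles among worker pupae, with normal brood survival.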